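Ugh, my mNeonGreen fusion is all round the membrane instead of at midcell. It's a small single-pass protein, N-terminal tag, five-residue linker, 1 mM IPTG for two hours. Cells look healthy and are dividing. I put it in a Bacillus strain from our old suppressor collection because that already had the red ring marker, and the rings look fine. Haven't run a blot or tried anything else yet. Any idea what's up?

I'd suspect the strain first. An old suppressor may carry a mutation in the very partner that recruits your protein, while its rings still look normal. Check its genotype and put the fusion into the wild-type parent.

Next likeliest is overexpression, since 1 mM IPTG can saturate midcell sites and fill the membrane. Image both strains at 0, 10, 50 and 1,000 µM. Bands only in wild type implicate the background, while bands in both at low induction mean you were making too much.

If neither localises, the tag may be interfering. Blot for full-length fusion, then try a flexible linker of about 15 residues, or the other terminus if it's the cytoplasmic one. Free mNeonGreen would fill the cytoplasm, so cleavage is unlikely to explain this.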